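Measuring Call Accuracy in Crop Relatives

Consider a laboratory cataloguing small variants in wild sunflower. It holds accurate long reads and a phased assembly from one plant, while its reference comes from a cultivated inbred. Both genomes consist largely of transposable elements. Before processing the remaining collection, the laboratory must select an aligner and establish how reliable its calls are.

Repeat-aware Winnowmap2 seems the natural choice, but minimap2 will probably achieve higher F1. Evidence is limited, so measure both. Wild sequence unrepresented in the cultivar yields reads that align confidently to other repeats, producing false variants even in trusted intervals. Masks govern only where calls are scored.

To expose this error, simulate approximately 10-fold and 30-fold coverage from the wild assembly. Call variants before and after retaining only reads that originate mostly in one-to-one regions. Precision that recovers, and no longer deteriorates with coverage, identifies mismapping as the cause.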